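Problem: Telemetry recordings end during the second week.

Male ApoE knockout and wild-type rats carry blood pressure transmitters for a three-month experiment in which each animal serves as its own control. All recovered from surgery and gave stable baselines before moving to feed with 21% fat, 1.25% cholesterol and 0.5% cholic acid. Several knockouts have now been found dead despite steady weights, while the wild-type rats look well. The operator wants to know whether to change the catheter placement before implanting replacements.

Likely cause: Suspect the feed first. This Paigen formulation can wipe out a knockout cohort within two weeks. Poor lipoprotein clearance probably produces acute lipid overload, with pulmonary edema as the apparent cause of death. Wild-type rats eat it for months, so their health does not clear it, and neither weights nor liver tests give dependable warning. Revising the surgery would leave replacements facing the same risk.

Remedy:

1. Return surviving knockouts to chow today and call the veterinarian. Euthanize those with labored breathing. Take any ApoE2 rats off the feed as well.

2. Necropsy casualties promptly. Inspect the catheter site, but also examine the lungs, right ventricle, aorta and kidneys. Use Oil Red O on frozen tissue, as paraffin processing removes fat. Finding edema or emboli disqualifies the diet.

3. Consider restarting on chow alone. Knockouts are hypercholesterolemic without supplements and show mild root lesions at six months of age.

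4. If stronger disease is necessary, consider a 15% fat Paigen diet or a Western diet without cholate. Neither is guaranteed safe, and phasing feed in may not prevent deaths.

5. Before further implants, feed the candidate to a few knockouts for a minimum of four weeks, leaving the others on chow. Observe respiration and activity at least twice a day from the outset. Assay lipids at baseline, near day five and weekly, and withdraw the diet if a steep climb continues. Later deaths are still possible.

6. Include chow groups of both genotypes in the restarted experiment. Cut ten aortic root sections roughly 180 µm apart and average 100 × stained plaque area / root area for each rat. Confirm that the diet adds disease over chow-fed knockouts.

Limits: The evidence comes from male Sprague Dawley rats, and other laboratories report mixed outcomes. Fat is suspected, but the responsible ingredient is unproven. Use your necropsies and pilot to test this explanation locally.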